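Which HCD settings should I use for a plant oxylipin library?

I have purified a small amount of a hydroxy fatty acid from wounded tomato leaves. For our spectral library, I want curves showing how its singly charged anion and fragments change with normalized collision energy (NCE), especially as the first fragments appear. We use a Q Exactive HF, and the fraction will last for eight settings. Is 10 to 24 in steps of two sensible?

Best answer: That grid risks spending over half your settings on the same spectrum. For lipid mediators on the HF, relative intensities frequently hold steady from NCE 10 to around 18, even though the software accepts every value in between. Your oxylipin is a similar small ion, so it may well do likewise. The figure comes from one instrument and one compound family, however, so test it before committing the fraction.

Take several scans each at 10, 18 and 20. Extract the ions within 5 ppm and express them as shares of each scan's total. A real difference between 10 and 18 means you should fill in the low range. Agreement at all three means the action starts higher. If the first two agree and 20 has moved, finish with 22, 24, 27, 32 and 40. That gives you fine spacing where change begins, plus enough reach to define the curves.

Fit the ions individually, omitting settings below the edge. Store the NCE 10 spectrum as a measurement, and limit the library's predicted spectra to energies above the plateau.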